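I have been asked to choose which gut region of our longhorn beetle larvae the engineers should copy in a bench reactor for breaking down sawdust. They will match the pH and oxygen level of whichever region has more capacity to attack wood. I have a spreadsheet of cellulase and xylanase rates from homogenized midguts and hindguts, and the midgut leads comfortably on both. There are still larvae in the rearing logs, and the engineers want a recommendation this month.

These segments were ground up with their walls on. In a living midgut, the peritrophic membrane keeps wood away from the epithelium, so enzymes held in that tissue probably never touch it. They can account for most of the midgut's activity, while hindgut activity is mainly in the contents. The spreadsheet could therefore point the engineers to the wrong region.

I need fresh larvae, weighed before dissection. I will slit each region in cold buffer at its luminal pH, open the membrane too, and rinse out the contents without scraping. Only then will I disrupt contents and walls, in separate tubes. Since enzymes cling to wood, I will assay both the supernatant and a mild detergent extract of the pellet.

My recommendation will rest on total luminal activity per gram of larva, with both extracts added and the hindgut compartments summed. Evidence for a reversed ranking is thin, and species differ, so the midgut may still win. I should also tell the engineers that actual digestion depends on how long wood stays in each region.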